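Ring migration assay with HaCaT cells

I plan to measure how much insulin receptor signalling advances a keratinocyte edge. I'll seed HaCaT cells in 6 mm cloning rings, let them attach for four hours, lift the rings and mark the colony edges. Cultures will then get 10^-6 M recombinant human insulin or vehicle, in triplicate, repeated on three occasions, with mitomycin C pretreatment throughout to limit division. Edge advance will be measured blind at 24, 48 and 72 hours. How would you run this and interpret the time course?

The detail that matters is the dose. At 10^-6 M, insulin is roughly a thousand times above physiological concentrations. Its own receptor responds in the low nanomolar range, and although insulin binds the IGF-1 receptor roughly a hundredfold or more weakly, a micromolar dose is enough to activate that too. HaCaT cells express plenty of IGF-1 receptor, and its activation promotes keratinocyte migration. Treated edges will probably advance further, but this comparison cannot tell you how much of the gain comes from the insulin receptor. Mitomycin C and blinding do not separate the two.

I would run vehicle and 0.1, 1, 10, 100 and 1,000 nM insulin, with IGF-1 as a positive control. At a low effective dose and at 1,000 nM, add insulin receptor knockdown and, separately, IGF-1 receptor knockdown or a selective blocking antibody, each with matched controls. Avoid relying on kinase inhibitors such as linsitinib, which inhibit both receptors. Use low-serum medium without insulin supplements, and refresh treatments daily.

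Keep the mitomycin pretreatment identical across groups, and confirm that division stays suppressed and cells remain viable through 72 hours. Measure advance at fixed positions, average within each dish and then across triplicates, and treat the three occasions as your independent replicates.

For the time course, compare advance during each 24-hour interval. A steadily widening gap indicates a sustained increase in edge speed, while an early gap that then stays constant indicates a transient one. Give the first 48 hours most weight, since late slowing may reflect mitomycin toxicity or thinning of a sheet that cannot divide.

A response at low nanomolar doses that disappears with insulin receptor knockdown supports your intended interpretation. One that needs high doses and disappears with IGF-1 receptor blockade points to that receptor. Sensitivity to both could reflect parallel contributions or hybrid receptors.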